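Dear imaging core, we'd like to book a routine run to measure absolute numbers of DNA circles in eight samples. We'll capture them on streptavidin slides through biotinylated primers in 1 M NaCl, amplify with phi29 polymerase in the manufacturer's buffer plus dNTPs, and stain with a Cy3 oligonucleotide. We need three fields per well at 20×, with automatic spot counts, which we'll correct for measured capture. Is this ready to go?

Thanks for the details. Your measurement equates one detected peak with one molecule, although each molecule's signal develops while lying on a surface. Objects formed that way can flatten out, and a counter then overlooks the thin ones and divides up the lumpy ones.

With the buffer you list, this is what rolling circle products do on streptavidin slides. They come out faint and irregular, with multiple peaks, probably because new DNA catches on the coating. Your totals would run low, and correcting for capture wouldn't recover circles that bound but were never seen.

Please change the amplification mix before booking. Replace 15 µl of the water in every 50 µl with 50% PEG 4000, for 15% final, and incubate sealed and humidified for two hours at 37 °C. You can then expect about one bright, round spot from each captured circle. The shape survives removal of the PEG, so wash and stain as planned. If you have compaction oligonucleotides on hand, don't substitute them, as they give far fewer spots. With PEG in the mix, we'll be glad to schedule the run.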